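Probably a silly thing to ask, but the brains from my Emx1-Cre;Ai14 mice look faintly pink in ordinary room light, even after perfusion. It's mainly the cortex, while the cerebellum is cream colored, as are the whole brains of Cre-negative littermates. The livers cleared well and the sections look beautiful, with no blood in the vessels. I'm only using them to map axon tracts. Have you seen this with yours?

That pink is almost certainly tdTomato itself, and nothing is wrong. Ai14 expresses so much of it that large labeled regions can look pink in room light, because the protein absorbs green light strongly.

The pattern fits, too. Emx1-Cre recombines in excitatory neurons and many glia of the cortex and hippocampus, largely sparing the cerebellum. Leftover blood wouldn't follow genotype, and your clear vessels show the perfusions are good.

Carry on with the mapping, and store the tissue in the dark. The cortex will be much brighter than fine axons, so take separate short and long exposures. If a brain ever turns out pink throughout, check for germline recombination before including that animal.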